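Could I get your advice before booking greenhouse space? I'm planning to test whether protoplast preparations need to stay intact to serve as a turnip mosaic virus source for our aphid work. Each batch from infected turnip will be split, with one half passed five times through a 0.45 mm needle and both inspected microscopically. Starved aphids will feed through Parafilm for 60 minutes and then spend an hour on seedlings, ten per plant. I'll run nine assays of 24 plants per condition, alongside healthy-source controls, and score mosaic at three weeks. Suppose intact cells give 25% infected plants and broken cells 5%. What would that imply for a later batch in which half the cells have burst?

Consider first what a virion experiences in the needle. It is a flexible filament under a micrometre long, passing briefly through a bore hundreds of times wider. Hand-driven shear readily tears a large, wall-less protoplast, but exerts very little force across something so small. Explaining your drop this way would require inactivating roughly 80% of the particles, which is implausible for a virus that tolerates grinding for sap inoculation.

Once released, however, the virion and its helper protein, HC-Pro, spend up to an hour diluted in medium mixed with vacuolar contents. Both must be functional and sufficiently concentrated to attach to the stylets. An aphid puncturing an intact cell samples them together at cellular concentrations. Dilution or helper decay could easily explain the 5%, so the result would show that intact cells are the better source, without proving that they actively assist transmission. The same losses would occur in your later batch.

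Could the burst cells also spoil their neighbours? The survivors would sit in released enzymes and damage signals, but these are diluted in buffered, osmotically supported medium, and their own virus remains enclosed. Halving their contribution would take substantial further death or a strong physiological change, and nothing here suggests either. Checking integrity after feeding would cover further death.

With half as many intact cells available to probe, the reasonable prediction is intermediate transmission. Allowing for multiple inoculations of one plant, 25% and 5% correspond to about 0.29 and 0.05 successful inoculations per plant. Their average, 0.17, gives about 16% infection.

I would book the space and expect roughly 15% infected plants, or three to four per 24, from a half-burst batch with similar starting density, virus content and handling. That is an interpolation, but it implies a usable, weaker source, with most transmission coming from the surviving cells.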